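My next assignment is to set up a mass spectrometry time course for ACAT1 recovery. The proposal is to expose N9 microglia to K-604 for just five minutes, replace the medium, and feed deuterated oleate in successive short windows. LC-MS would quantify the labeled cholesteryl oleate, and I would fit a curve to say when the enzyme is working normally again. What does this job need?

I should time recovery in lysates reconstituted into mixed micelles with excess cholesterol. Deuterated oleate fed to living cells is still an intact-cell pulse, whichever instrument detects the product. K-604 washout lifts that signal well above vehicle, even after five minutes of treatment, so I would be fitting a curve to an overshoot. Its cause is unsettled, which leaves me no sound way to correct for it.

I'll wash drug and vehicle wells in parallel and make CHAPS lysates before the wash and 30, 60 and 120 minutes later. For each, 10 µL goes into 100 µL of micelles made with 11.1 mM phosphatidylcholine, 1.8 mM cholesterol and 9.3 mM taurocholate. After ten minutes with radiolabeled oleoyl-CoA at 37°C, I'll extract, run TLC and count the ester.

K-604 inhibition carries through the detergent and dilution, and my unwashed samples will show how deep it is after such a brief dose. The curve I fit will be micelle activity per milligram of protein, relative to vehicle at each time.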